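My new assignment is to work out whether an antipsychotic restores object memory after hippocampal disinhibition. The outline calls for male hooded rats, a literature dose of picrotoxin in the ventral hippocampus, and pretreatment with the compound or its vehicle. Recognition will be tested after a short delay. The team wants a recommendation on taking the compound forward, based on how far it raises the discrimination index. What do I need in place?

First I must pilot picrotoxin alone against saline, scoring half an hour of shakes and convulsions, plus sampling, line crossings and (novel − familiar)/(novel + familiar). In Lister hooded males, 100–150 ng per side reduces sampling and can bring on shakes in most and occasional seizures, with no stressor needed. Not every lab gets the same results, so I want to see ours.

I have a suspicion that those effects could drag preference down, though recognition itself might be suffering. An improved index alone wouldn't tell me which the compound had fixed.

If they show up, my first try will be less picrotoxin and equal sampling time, then another pilot. Should the deficit remain without signs, low sampling or hyperactivity, I'd bet it's real. I'll keep scoring all three in every treatment group.

I can't dismiss hippocampal involvement at short delays either, since dorsal muscimol impairs preference at one minute. I'll add it if our claim rests on that.

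The rescue experiment waits for the pilot, and I won't call anything restored memory while those confounds remain.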